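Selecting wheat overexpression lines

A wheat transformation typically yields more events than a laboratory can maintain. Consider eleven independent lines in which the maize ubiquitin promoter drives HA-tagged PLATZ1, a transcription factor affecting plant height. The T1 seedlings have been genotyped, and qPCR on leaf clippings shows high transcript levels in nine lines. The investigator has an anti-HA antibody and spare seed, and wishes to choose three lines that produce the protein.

The choice of tissue matters most. PLATZ1-HA can be undetectable in expanded leaves that are rich in its transcript, apparently because of proteasomal degradation, yet accumulate in apices and young stems, where the native gene is most active. A leaf screen can therefore reject good lines. Harsher buffers and inhibitors added during grinding do not help, since the loss precedes harvest.

1. Sow and genotype spare siblings, because dissection destroys the shoot.
2. At about the four-leaf stage (Waddington 3), peel away the leaves and collect the apex with the unelongated nodes beneath it. Stems with their nodes, taken as elongation begins, are an alternative. For another factor, find the site of highest native expression from an atlas or by qPCR of wild-type organs.
3. Run a pilot blot of these tissues beside leaves, with nontransgenic counterparts, and look for a band at 32 kDa. Include transiently transfected protoplasts as a positive control. Their signal does not justify sampling leaves, as it probably reflects a high plasmid dose.
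4. Where transcript occurs without protein, prepare leaf protoplasts from the stable line. Incubate them with 50 µM MG132 or DMSO alone and extract after zero, two and four hours. A band confined to the MG132 samples suggests proteasomal turnover.
5. Compare every line at one stage in the successful tissue. Never reject a line solely for a blank leaf lane.
6. Assess function by complementing a mutant or by comparison with an untagged construct. A C-terminal triple HA tag appears to weaken PLATZ1.

The evidence for this tissue difference is limited and qualitative. It gives no degradation rates and does not show whether band strength predicts height. Very young leaves remain untested and can be added to the pilot. For any protein that the pilot detects reliably in leaves, leaf sampling is appropriate.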